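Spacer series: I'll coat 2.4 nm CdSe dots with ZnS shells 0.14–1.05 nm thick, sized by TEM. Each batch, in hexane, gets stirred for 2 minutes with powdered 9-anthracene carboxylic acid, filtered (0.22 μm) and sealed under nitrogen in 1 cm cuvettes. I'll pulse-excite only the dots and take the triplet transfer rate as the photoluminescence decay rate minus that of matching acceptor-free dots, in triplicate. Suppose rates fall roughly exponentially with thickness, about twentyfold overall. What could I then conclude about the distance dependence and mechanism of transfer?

Subtracting the two decay rates gives the total added quenching per dot, approximately the number of bound acceptors multiplied by the rate per acceptor. Identical stirring does not fix that number. The diameter grows from about 2.7 to 4.5 nm, increasing surface area 2.8-fold, while the binding surface changes from partly CdSe to ZnS.

A twentyfold fall over 0.91 nm gives an apparent attenuation coefficient of about 0.33 per ångström. If loading follows area, the fall per acceptor is roughly 56-fold, giving 0.44. If thicker shells instead bind threefold fewer molecules, it is roughly sevenfold, giving 0.21. Loading is unlikely to explain the entire decline, but plausible changes shift the slope by a third while leaving the plot convincingly exponential.

The mechanistic inference is also limited. Concerted Dexter exchange and transfer through a charge-separated intermediate both depend on carrier wavefunctions penetrating the shell, so both can give exponential behaviour. Distinguishing them relies partly on the very slope that loading distorts.

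The result would therefore support weaker quenching through thicker shells, consistent with short-range electronic coupling, but would establish neither the intrinsic distance dependence nor a Dexter mechanism. Bound acceptors per dot should be measured for every batch by absorption, correcting for free molecules that pass the filter. After checking that the added rate is proportional to loading, the rate per acceptor can be refitted and compared with calculated electron and hole surface densities. Transient absorption should then confirm triplet formation and test for intermediates.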